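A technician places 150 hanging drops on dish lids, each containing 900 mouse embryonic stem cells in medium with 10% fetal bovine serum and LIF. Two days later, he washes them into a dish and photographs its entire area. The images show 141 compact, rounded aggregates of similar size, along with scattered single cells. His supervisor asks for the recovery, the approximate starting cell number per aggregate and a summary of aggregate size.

**Question 1. How many aggregates should he have expected, and what decides this?**

He should have expected about 150. The expectation depends on the medium and vessel together. When roughly 800–1,000 mouse embryonic stem cells hang in serum-free N2B27, they tend to form several unequal aggregates, and the number per drop has to be measured before yield can be predicted. His drops contained serum and LIF, in which the cells normally gather into a single body. The usual rule of one aggregate per drop applies, and he needs no correction or additional pilot.

**Question 2. What are the recovery and the starting cell number?**

Recovery is the number collected divided by the number expected, which gives 141/150, or 94%. The nine missing aggregates are consistent with ordinary losses during washing and transfer. Each aggregate began with approximately the contents of one drop, so he can report a nominal starting number of 900 cells. A few cells may have failed to join, and division since seeding means that 900 is not the present cell count. Losing whole aggregates at collection does not alter the starting number for those that remain.

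**Question 3. How should he measure and report size?**

He should first calibrate the image scale, then outline the aggregates, using a routine cutoff to exclude single cells and debris. Next, he should inspect the outlines and separate any touching neighbours. Each projected area, A, is converted to an equivalent diameter using d = 2√(A/π). Finally, he should plot the diameters and report their mean and standard deviation, together with the count, recovery, medium and time of collection. He can interpret these figures in the ordinary way, with each aggregate representing the product of one drop.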